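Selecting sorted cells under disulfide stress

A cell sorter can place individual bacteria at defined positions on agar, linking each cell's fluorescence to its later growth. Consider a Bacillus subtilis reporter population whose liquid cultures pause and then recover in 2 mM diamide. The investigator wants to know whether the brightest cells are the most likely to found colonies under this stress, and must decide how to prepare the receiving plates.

Titrate diamide on the receiving agar itself, starting around a tenth of the liquid concentration. Sort cells onto fresh plates containing 0, 50, 100, 200, 300 and 400 µM, keeping the final spacing and handling. Adopt a level at which only some positions form colonies by 40 hours. The tenfold reduction is unverified for sorted cells, and doubling a workable level may abolish growth. Liquid recovery misleads because it probably reflects many cells depleting the oxidant together. A deposited cell faces continual resupply alone, so 2 mM would likely stop bright and dim cells alike.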